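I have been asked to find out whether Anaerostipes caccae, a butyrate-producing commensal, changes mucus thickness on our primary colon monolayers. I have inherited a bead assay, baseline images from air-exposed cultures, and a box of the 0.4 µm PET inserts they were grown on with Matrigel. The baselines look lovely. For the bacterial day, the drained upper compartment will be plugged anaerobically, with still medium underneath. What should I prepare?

Those baselines only show health in air. With oxygen gone and bacteria present, I could lose most of the epithelium and blame Anaerostipes. Ordering larger pores won't suffice, because the cells wouldn't reach confluence. I need 8 µm PET bearing about 5 µm of collagen I. I'll prime it with plasma, aminosilane and glutaraldehyde, gel the collagen, dry it at 40 °C, rinse, and put Matrigel on last. This support has had little testing, so I'll rehearse the anaerobic coculture beside our old inserts and image each entire membrane.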